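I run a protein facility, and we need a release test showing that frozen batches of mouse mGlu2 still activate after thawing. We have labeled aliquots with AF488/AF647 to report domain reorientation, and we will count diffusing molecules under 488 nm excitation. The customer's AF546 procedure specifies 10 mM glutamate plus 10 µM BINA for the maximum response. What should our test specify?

Specify 1 µM BINA with 10 mM glutamate. The customer's dose works with green excitation, but at 488 nm BINA contributes fluorescence that can swamp single-molecule bursts and make a good batch look poor. Background correction cannot retrieve those events. The lower dose should leave them detectable while still driving full reorientation. This guidance rests on one setup, so validate it for your mouse receptor and detergent. Require a protein-free ligand blank well below the burst threshold, and matching active fractions at 1 and 10 µM on an AF546-labeled reorientation sensor.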